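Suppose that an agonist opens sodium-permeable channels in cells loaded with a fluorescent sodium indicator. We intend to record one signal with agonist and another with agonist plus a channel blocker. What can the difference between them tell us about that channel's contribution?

Reading no decrease as no contribution can discard an important channel. Write the agonist signal as R + A, rest plus response. A blocker removing fraction f while adding its own signal D gives R + D + (1 − f)A, assuming additivity. The difference, D − fA, can be positive despite real block. In HGT-1 cells, 500 μM TPPO, a TRPM5 blocker that may affect other channels, produces an agonist-sized D.

Therefore measure three doses with and without agonist, alongside solvent and dye-free controls. Take supporting evidence from a blocking dose that leaves rest and background unchanged; failing that, choose verified knockdown.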